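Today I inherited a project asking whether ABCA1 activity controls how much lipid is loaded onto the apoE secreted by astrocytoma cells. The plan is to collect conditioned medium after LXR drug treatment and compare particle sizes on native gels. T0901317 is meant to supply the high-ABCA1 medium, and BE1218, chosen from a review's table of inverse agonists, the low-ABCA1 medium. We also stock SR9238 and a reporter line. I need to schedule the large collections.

The gels will only answer the question if my low arm really is low, and a review's label cannot guarantee that. BE1218 can partially induce the astrocytoma ABCA1 reporter even though its relatives SR9238 and GSK2033 suppress it. I could end up comparing two induced cultures and wrongly concluding that ABCA1 hardly matters.

Before scaling up, I will titrate BE1218 and SR9238 in our cells and collection medium, starting at or below 1 µM, with vehicle and T0901317 alongside. Each gets a signed score of 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Only a compound that is negative beyond replicate error at the collection dose can supply the low arm. I will verify it against endogenous ABCA1 mRNA and viability. SRC1 coactivator recruitment to LXRβ will serve as supporting evidence, though it cannot tell me how strong induction will be.

For now, SR9238 is my low candidate and BE1218 a possible middle level. Support for that placement is slim and earlier reports disagree, so the collections wait for the pilot.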